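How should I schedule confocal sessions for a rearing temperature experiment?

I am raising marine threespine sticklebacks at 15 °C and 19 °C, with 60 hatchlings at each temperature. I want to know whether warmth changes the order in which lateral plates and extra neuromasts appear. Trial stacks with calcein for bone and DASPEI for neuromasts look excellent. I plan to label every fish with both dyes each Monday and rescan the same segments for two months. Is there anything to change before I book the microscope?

Best answer: Give each fish DASPEI only once in its life. Calcein can be repeated weekly for about two months, but repeated DASPEI is reported to label stickleback neuromasts unreliably. A confocal cannot recover signal from an organ that failed to stain. New neuromasts would seem late, and because each plate's original neuromast normally disappears from view, missing spots could pass for development. Your trial stacks only show that a first exposure works.

At each temperature, proceed as follows.

1. Assign 12 fish to a plate series and reserve 48 for single sampling, at six per session.
2. House the 12 individually from a week after hatching. Every week, give them 0.2% calcein for 10 minutes, wash twice and scan under light anaesthesia. Keep them out of DASPEI.
3. Give each sampled fish calcein, followed one or two days later by 0.025% DASPEI for 15 minutes. Rinse, scan and retire it. FITC and Texas Red filters suit this pair on a compound microscope, but confirm that your confocal settings distinguish the signals.
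4. Spread the sessions from hatchlings of 6–7 mm to fully plated fish, letting that temperature's plate series set the pace. Note length, but rank fish by plate count, since plating starts at varying sizes.
5. In every segment, count any calcified sliver as a plate, and class neuromasts as absent, midline only or off the midline. Locate the midline from plate ridges or neighbouring neuromasts, because it lies above the horizontal myoseptum near the pectoral fin.
6. Tabulate plate presence against neuromast class, and compare temperatures at matching plate counts.

The resulting neuromast order is inferred across fish and does not show cause.

The warning is unquantified and results differ between labs, so it may not apply to you. Check by restaining spare fish over the full schedule and comparing them with stage-matched siblings seeing DASPEI for the first time.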